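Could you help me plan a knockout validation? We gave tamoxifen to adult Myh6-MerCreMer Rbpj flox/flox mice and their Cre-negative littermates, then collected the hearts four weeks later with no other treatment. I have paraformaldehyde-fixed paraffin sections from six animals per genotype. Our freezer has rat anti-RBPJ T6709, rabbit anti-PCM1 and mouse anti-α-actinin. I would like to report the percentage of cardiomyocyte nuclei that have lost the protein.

Order a total-RBPJ antibody before you start, such as Cell Signaling's rabbit monoclonal D10A4, also sold as anti-RBPSUH. In sections, T6709 appears to track Notch activation, and it leaves unstressed adult heart nearly blank although RBPJ is present. Your controls would resemble knockouts, and counting negative nuclei would exaggerate deletion.

The evidence is qualitative, mostly from chromogenic staining, and results differ between labs. Check it by running both clones on adjacent control sections, with an injured heart as a positive control for T6709.

1. Dewax the sections and perform heat retrieval at pH 9.
2. Block in 5% BSA.
3. Incubate overnight at 4°C with D10A4 at 1:300 and your mouse anti-α-actinin. Leave out the PCM1 antibody, since a second rabbit primary would need direct conjugation or validated sequential staining.
4. Apply fluorescent secondaries for one hour at room temperature. Add wheat germ agglutinin and DAPI so that you can assign each nucleus to a cell. If you use peroxidase-based amplification, titrate D10A4 toward 1:2,000.
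5. Keep the condition that best separates control from knockout cardiomyocyte nuclei, and use it for every heart.
6. Inspect the slides before counting. Controls should have clear nuclear and faint cytoplasmic signal, and non-myocytes in the knockouts should remain positive. If controls are blank, confirm the clone before adjusting detection.
7. Score the fraction of cardiomyocyte nuclei that are positive in each animal. Estimate protein loss as 1 − (positive fraction in knockouts ÷ positive fraction in controls).

Dividing by the control fraction allows for nuclei that contain RBPJ but are missed by the stain. It only works when controls stain well, which is why the antibody matters more than any later adjustment.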